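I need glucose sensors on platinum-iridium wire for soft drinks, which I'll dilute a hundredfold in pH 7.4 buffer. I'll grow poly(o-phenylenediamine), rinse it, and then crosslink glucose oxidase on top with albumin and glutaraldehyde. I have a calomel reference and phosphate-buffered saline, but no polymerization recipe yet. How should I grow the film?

The drinks' acidity won't trouble the enzyme after that much dilution in buffer.

Choosing a bath for an enzyme sensor does recall a known difficulty: a layer that captures its catalyst as it grows can seal well while capturing little. With entrapped glucose oxidase, dilute monomer can cost about fiftyfold in sensitivity, despite more enzyme per monomer. Reports are mixed, so check that if you ever switch to entrapment.

It requires enzyme to be present during growth, however, and yours arrives after the rinse. Your loading is set by the crosslinking step, and the polymer need only be a selective barrier.

An ordinary dilute bath will do. Use 10 mM monomer in your buffered saline, at +0.7 V for 15 minutes. Rinse, apply the enzyme layer, let it cure, and calibrate with glucose and ascorbate as usual.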